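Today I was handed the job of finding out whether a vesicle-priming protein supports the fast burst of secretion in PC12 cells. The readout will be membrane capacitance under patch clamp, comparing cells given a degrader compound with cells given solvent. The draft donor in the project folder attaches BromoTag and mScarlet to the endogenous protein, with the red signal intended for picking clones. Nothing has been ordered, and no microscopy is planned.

I should attach only a linker, the degron and HA. The burst may need nearly full priming activity, and adding mScarlet could blunt it in my solvent controls. Degradation could then work perfectly without changing the trace. Without the red signal, I will enrich using a separately expressed drug marker, genotype clones and blot for HA loss. Even this tag might interfere, so I will patch parental and tagged cells, with and without degrader, from three independent cultures. I need matching baselines and an unresponsive parent before interpreting depletion.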